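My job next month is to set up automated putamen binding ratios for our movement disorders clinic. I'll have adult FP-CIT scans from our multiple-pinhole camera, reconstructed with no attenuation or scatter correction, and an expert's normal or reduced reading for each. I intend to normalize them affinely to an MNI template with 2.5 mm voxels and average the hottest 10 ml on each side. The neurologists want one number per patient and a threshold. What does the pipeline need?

The part I need to change is the fixed 10 ml. Taking the same number of hottest voxels from everyone gives smaller heads higher ratios. Normal values rise by roughly 10% for each standard deviation of the registration's volume factor, which is enough to matter near a threshold. My images are the kind on which scaling the count works, so I'll build that in.

1. I'll register each scan to MNI space with a 12-parameter affine and save the matrix A that maps native millimeters to template millimeters.

2. I'll compute DET = |det(A[:3,:3])|, keeping voxel-size scaling out of it. The count depends on this number, so I must get the direction right. Small heads need the larger values, and I expect about 0.9 to 2.0, centered near 1.4.

3. For reference uptake, I'll take the 75th percentile of brain parenchyma, leaving out the striata, thalamus, brainstem and cerebellum.

4. I'll use generous putamen masks, about 57 ml per side. A 2.5 mm voxel holds 0.015625 ml, so 640 of them fill 10 ml. Each patient's count is therefore N = round(640 × DET^0.6). That makes 640 voxels at a DET of 1.0 and 783 at 1.4.

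5. I'll average the N hottest voxels on each side, calculate SBR = (mean / reference uptake) − 1, and report the lower of the two.

6. I'll derive normal limits from the scans read as normal, and choose the threshold using both the normal and the reduced scans. Normal values will be about 10% below their fixed-count equivalents, but the threshold needn't move in step, so I won't just discount a borrowed one.

This should take out a bit more than half of the head-size slope and separate normal from reduced values better. The neurologists will get the lower-side SBR from the scaled count, together with the threshold derived for it.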